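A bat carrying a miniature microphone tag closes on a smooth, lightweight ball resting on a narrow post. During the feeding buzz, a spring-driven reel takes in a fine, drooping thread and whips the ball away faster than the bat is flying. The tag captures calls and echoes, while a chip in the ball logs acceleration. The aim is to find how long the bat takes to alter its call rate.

Put time zero where the ball's echo range stops shrinking and starts growing, and reserve the chip for pull strength. This follows from what each instrument senses.

An echo delayed by τ gives range r = cτ/2, where c is about 343 m/s. For bat speed b and ball speed u along the same line, dr/dt = u − b.

While the thread tightens and turns the attachment towards the reel, the chip registers motion. Yet u remains near zero, and a rotated sphere reflects as before, so the bat presumably has no cue. Once towing begins, u rises through b and dr/dt changes sign. Plotting each call's echo envelope side by side therefore draws a V with its apex at u = b.

If the chip leads this apex by D and the response follows it by L, timing from the chip gives L + D. When D is similar to L, the answer doubles. Measure D on this reel, checking that the echo barely changes meanwhile.

Because towing starts before u reaches b, L can understate latency. For rounded turns, also report timing from the first slope change.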